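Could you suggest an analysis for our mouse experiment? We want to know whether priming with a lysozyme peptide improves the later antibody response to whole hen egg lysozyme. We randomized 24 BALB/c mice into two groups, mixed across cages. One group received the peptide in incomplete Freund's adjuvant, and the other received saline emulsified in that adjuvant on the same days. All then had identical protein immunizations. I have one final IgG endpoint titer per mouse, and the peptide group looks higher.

An ordinary two-group comparison will answer your question. Priming experiments become ambiguous when the only comparison animals receive an unrelated peptide, because that peptide can itself depress the later response and make the test peptide look helpful. Your comparison mice received just saline and adjuvant, so you already have the baseline you need.

1. Take log10 of each titer and plot the individual values, checking for cage effects and readings at the assay limits.
2. Subtract the saline group's mean from the peptide group's mean, and obtain a 95% Welch confidence interval.
3. Raise 10 to the power of that difference and of each interval limit. This gives the ratio of geometric mean titers and its uncertainty.

If the whole interval lies above 1, report that peptide priming increased the response relative to adjuvant alone. If it includes both 1 and a gain you would care about, the experiment is too imprecise to decide. You need no additional group to make this comparison.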